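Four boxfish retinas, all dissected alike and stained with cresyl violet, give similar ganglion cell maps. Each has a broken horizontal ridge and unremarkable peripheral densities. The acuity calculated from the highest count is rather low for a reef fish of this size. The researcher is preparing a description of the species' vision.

**1. Does agreement among the retinas establish the pattern?**

No. Identical dissections can leave vitreous over the same central strip, hiding densely packed cells from the dye while the periphery stains normally.

**2. How much could this matter?**

An unbroken ridge could look fragmented, and its true peak might be double or triple the count, although evidence for that size is slim.

**3. What must precede the description?**

The researcher must confirm that the strip stains as strongly as the periphery. Otherwise, both map and acuity need redoing from fully cleaned, evenly stained retinas.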